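Chromosome orientation FISH tells sister chromatids apart by digesting a BrdU-labeled DNA strand and probing the survivor. In fly testes, strongly acidic fixative gives signal even without BrdU, probably because acid breaks DNA and lets digestion start on either strand. A preparative chemical can thus counterfeit the very change being measured.

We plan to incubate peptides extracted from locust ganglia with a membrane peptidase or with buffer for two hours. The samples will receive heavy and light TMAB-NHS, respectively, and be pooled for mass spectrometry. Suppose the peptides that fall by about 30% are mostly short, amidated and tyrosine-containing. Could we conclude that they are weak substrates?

The samples differ in their labeling preparation as well as in enzyme, and any side reaction removes molecules from the expected peak. The tag corresponds to the fixative, and peptide loss to the false signal. Extra damage by the heavy reagent would make uncut peptides appear cleaved.

The conclusion must therefore wait. TMAB-NHS impurities can iodinate Tyr and His and cyanylate Cys, although that remains a suspicion for these batches and this extract. Label identical untreated aliquots with both tags, and search for iodination (+125.897 or +251.793 Da) and cyanylation (+24.995 Da). Unless the channels agree and side products are negligible, exclude all peptides with these residues, unmodified forms included, and report them as untested.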